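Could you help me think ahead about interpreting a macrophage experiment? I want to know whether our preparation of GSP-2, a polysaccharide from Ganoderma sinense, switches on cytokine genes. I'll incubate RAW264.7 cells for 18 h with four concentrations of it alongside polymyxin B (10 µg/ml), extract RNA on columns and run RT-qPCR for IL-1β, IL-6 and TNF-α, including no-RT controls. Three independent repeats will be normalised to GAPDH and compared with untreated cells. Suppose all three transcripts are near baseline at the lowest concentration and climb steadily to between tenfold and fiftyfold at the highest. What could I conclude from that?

My first question is whether polymyxin B could raise these transcripts itself, since the untreated cells lack it. At 10 µg/ml, roughly 8 µM, it is generally well tolerated, and it is constant across the series. To explain the result it would need to give tenfold to fiftyfold induction, yet the lowest GSP-2 concentration contains just as much and sits near baseline. Its own contribution must be small, and it cannot explain the climb.

Could endotoxin outrun it? Supposing a top dose of 100 µg/ml and 0.01% contamination, I get roughly 10 ng/ml lipopolysaccharide against a thousandfold mass excess of polymyxin. Breakthrough would need heavy contamination or a poorly neutralised type, so it is an unlikely explanation. GAPDH might drift by about a cycle with activation, but that is small beside the roughly three to six cycles of change here.

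I would conclude that your GSP-2 preparation raises IL-1β, IL-6 and TNF-α mRNA in RAW264.7 cells in a concentration-dependent way at 18 hours, and that neither polymyxin nor ordinary endotoxin contamination is likely to account for it. That answers your question about the preparation, while protein secretion and the receptor involved remain separate questions.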